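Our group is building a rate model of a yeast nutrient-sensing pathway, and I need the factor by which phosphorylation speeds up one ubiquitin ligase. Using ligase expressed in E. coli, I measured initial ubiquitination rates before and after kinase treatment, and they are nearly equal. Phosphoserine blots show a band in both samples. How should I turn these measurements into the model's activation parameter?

Hold off on taking that ratio, because its denominator may come from ligase that bacterial kinases have already activated. That would push the factor toward one. Such activation is thinly documented, but your starting band warrants checking. Apply lambda phosphatase until the signal stops falling, repurify, and rephosphorylate a portion. Blot and assay both alongside untreated and mock-treated ligase at equal concentrations. If signal and rate fall and recover while the mock holds steady, divide the rephosphorylated rate by the dephosphorylated rate. Treat this as an in vitro estimate, which incomplete stripping or rephosphorylation will shrink.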